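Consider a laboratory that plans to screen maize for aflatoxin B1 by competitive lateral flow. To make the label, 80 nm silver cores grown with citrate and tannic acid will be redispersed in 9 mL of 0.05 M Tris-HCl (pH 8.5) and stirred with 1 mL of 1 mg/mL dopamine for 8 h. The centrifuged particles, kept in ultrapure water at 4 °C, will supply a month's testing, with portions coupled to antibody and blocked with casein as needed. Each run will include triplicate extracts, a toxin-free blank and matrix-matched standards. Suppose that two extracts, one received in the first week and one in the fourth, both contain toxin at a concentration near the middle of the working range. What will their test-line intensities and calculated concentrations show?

The obvious difference between these extracts is that the later one meets a label three weeks older. Silver can oxidise or aggregate, so I wonder whether its colour will hold. However, eight hours with dopamine at pH 8.5 should give the cores a polydopamine coat that keeps them apart and offers some protection against oxidation. Cold, salt-free water favours electrostatic stability, and 80 nm cores dissolve slowly. A substantially fainter line would require appreciable silver loss or clumping, and I would expect only slight drift over a month.

Would that drift cancel? Each extract is compared with standards and a blank run on the same day, with label of the same age. If the label lost, say, 10% of its colour, samples and standards would dim together and the calculated concentration would hold. Deterioration would have to flatten the curve or move the working range considerably to spoil a mid-range measurement. Variation between antibody couplings cancels in the same way, provided one preparation serves the whole run.

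I also consider maize components, which can weaken binding and imitate toxin. The standards are matrix-matched, so only differences between maize lots remain, and nothing here suggests those would be large or related to the week.

I expect the two extracts to give similar, intermediate test-line intensities, both clearly weaker than the toxin-free blank because the assay is competitive. Raw intensities may differ slightly between runs, but the calculated concentrations should agree within ordinary assay precision and lie near the true value.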